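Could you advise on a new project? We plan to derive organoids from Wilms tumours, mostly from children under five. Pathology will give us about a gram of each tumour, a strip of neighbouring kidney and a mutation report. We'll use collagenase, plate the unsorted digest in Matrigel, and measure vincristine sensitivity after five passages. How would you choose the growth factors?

Start from the fact that an unsorted digest can hold more than one kind of dividing cell. In any such mixture, each supplement may shift the balance, and five passages give a modest advantage time to become a majority. Knowing what your target grows in is therefore half of what you need. You also have to know what its competitor can't do without.

Your competitor is the child's normal kidney epithelium. If the medium suits it better, your vincristine curves will increasingly describe healthy cells, and you could misclassify the tumour.

I wouldn't pick factors from the mutation report. In adult renal cell carcinoma, genetics suggests withdrawing EGF and retaining R-spondin1 and A83-01, yet the useful choice is the reverse. Those tumours generally need EGF and can spare the other two, which benefit normal kidney. This is unexplained, and childhood tumours may well differ, so borrow the method of finding out.

Split cells from several tumours, and from their kidney strips, equally among a complete medium and a set of single-factor omissions. Count organoids after two weeks and express each count as a fraction of the same sample's complete-medium count. Look at their shapes too. The omissions you want leave the tumour near one and pull normal kidney down. Carry those together through several passages, since two factors may cover for each other, and confirm the parent tumour's alterations before adding drug.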